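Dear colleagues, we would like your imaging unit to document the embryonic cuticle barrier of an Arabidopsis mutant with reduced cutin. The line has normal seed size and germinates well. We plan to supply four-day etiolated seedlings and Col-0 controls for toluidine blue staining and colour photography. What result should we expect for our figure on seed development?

Your photographs would be taken after the stage that the figure describes, and a material that holds at rest may fail once it is put under load. Elongation may be such a load for a cutin-poor cuticle, although that explanation is unproven. We would not be surprised by blue seedlings, but they would not tell us what to expect in the seed. A cutin-deficient mutant can have leaky seedlings and embryos resembling wild type, so your figure could illustrate an embryonic defect that doesn't exist.

Please bring siliques of matched age, with embryos at full size but not yet drying. Avoid young ones, since wild-type permeability only begins to decline around mid torpedo, well after the cuticle appears complete. We will dissect them, stain intact embryos for one minute in 0.05% toluidine blue with 0.4% Tween 20, and rinse five times. Col-0 should stay mostly pale, and only stronger staining of the mutant embryos would justify your caption calling the defect embryonic.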